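Was your marker validated in cells like yours? Mouse geneticists use Aldh1l1-CreERT2 to remove genes from astrocytes in the brain. In the tongue, however, it also reaches the Schwann cells that wrap nerves, so a change arising in those nerves can be blamed on the wrong cells.

Worm researchers meet this with age. Transgenes driven by the neuronal rab-3 promoter can become active in the intestine of older adults, confusing which tissue controls lifespan. Each tool covers more than its name promises once the setting changes.

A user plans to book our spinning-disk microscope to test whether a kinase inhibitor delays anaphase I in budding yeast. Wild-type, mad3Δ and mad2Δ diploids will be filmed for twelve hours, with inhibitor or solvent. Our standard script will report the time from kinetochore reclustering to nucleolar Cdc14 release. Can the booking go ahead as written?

We would change it first. The script lets one event name a stage in every genotype, although a new background can bring that event into other stages. Release is the supposedly restricted tool here, and pre-anaphase mad2Δ cells are the unexpected tissue. Their clocks would stop too soon, and a real delay after release could be missed.

The resemblance is one of logic only, and the yeast mechanism is unresolved. Cells lacking Mad2 or Mad1 often release Cdc14 before kinetochores split at metaphase I, while mad3Δ cells do not. Please bring all three strains with Rec8-GFP and Mtw1-tdTomato. Score anaphase I at abrupt, sustained loss of bulk Rec8, checking in pilot movies that it accompanies poleward separation. Have the script report reclustering to splitting and splitting to Rec8 loss separately, since mad2Δ prolongs one and shortens the other even without your inhibitor.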